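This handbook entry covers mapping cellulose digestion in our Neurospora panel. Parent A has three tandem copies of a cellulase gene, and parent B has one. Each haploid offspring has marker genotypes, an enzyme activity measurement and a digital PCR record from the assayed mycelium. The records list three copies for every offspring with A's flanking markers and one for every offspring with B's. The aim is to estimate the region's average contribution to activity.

1. Use the ordinary linkage scan. Markers become poor substitutes for dosage when an array gains or loses units between parent and assayed offspring. Here, the counts from the assayed material match the parental haplotypes throughout, so the markers retain the full two-copy contrast.

2. Check for missing genotypes and include assay batch in the model, because uneven data quality or day-to-day variation can distort the comparison.

3. Scan activity across the genome, setting the significance threshold by permutation to allow for the many positions tested. If a major locus appears elsewhere, add it as a covariate to reduce unexplained variation.

4. Report the difference between the A and B classes at the cellulase region, with its confidence interval. A separate regression on copies would only repeat this comparison, and standard power calculations apply without inflation.

5. Interpret the interval as usual. A narrow one around zero argues against a meaningful average effect, while a wide one leaves the matter open. Attribute any peak to the region, since the extra copies travel with linked variants.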